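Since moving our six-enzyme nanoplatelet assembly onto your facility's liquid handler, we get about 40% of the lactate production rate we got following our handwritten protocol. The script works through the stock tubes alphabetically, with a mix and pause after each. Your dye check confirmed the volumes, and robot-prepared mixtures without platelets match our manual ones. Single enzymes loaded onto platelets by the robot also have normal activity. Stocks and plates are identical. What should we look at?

Look first at the order of addition. Alphabetical pipetting has probably changed which enzymes reach the platelets first. Binding is fast and exchange is slow, particularly with His tags, so each pause lets early arrivals take up surface and, if multimeric, start bridging platelets into clusters. Late enzymes can end up underloaded or poorly placed for passing on intermediates. Adding them in pathway order can give more flux than premixing, and reverse order less, though this doesn't hold everywhere, so check it in your cascade. Neither your platelet-free nor your single-enzyme controls would reveal this.

There are three possibilities, likeliest first:

1. The order differs. Compare the run log with what people actually do by hand, including whether they follow the pathway or premix the enzymes, and specify that sequence in the script. Check where the platelet tube falls alphabetically, since anything added before it is effectively premixed.

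2. The timing differs. Rapid manual additions approximate simultaneous loading, while pauses favor the early enzymes. Match the manual intervals and time the incubation from the last addition.

3. Repeated mixing is damaging or removing clusters. Six enzymes mean more mixing than your single-enzyme controls received. Use fewer, slower strokes without drawing air, and gently resuspend before transfers.

To separate these, run both the handwritten and alphabetical orders by hand and by robot, in triplicate on one plate, using the manual timing throughout. Include the unchanged script as a reference. If the low rate follows alphabetical order, you have your answer. If only the unchanged script is slow, it is timing. If all the robot preparations are slow, look at mixing. Unless it is already your manual method, also try buffer and platelets first, then the enzymes in pathway order, about 10 minutes apart.

If that is inconclusive, pellet the assemblies and compare supernatants by SDS-PAGE or individual activity assays, with a platelet-free control. You can also add extra enzyme, one at a time, to the slow preparation to find the limiting step.

As a fallback, have the robot premix all six enzymes and add the platelets last, though this may recover only part of the rate. If one still loads poorly, test adding it earlier or try 1.5 to 2 times as many platelets, watching for settling, since too many can lower flux. Once it works, prefix the tube names with numbers so that sorting preserves the sequence.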